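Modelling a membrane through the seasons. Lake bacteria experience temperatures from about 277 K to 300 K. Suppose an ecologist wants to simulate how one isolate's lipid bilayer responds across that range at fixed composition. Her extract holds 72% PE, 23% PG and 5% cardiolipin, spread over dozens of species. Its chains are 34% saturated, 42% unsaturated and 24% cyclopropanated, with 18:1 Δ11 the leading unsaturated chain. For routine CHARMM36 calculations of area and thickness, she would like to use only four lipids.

The four most abundant lipids may make a poor miniature of this membrane. If each has palmitoyl at sn-1, half the model's chains will be saturated, against a third in the extract. Even after that is corrected, the short chains and assorted kink positions of the minor species are missing. The remaining tails fit together too well, giving a bilayer that can be too compact, too thick and partly ordered at winter temperatures.

A better model starts from the whole chain inventory. Sort every measured chain into the saturated, unsaturated or cyclopropanated class. Then require the model to reproduce these shares along with the headgroups. Each share is Σxᵢnᵢ/ΣxᵢNᵢ, where x denotes mole fraction, n the lipid's chains in that class and N its total chains, which is four for cardiolipin.

Next, choose representatives with central kinks. Use oleoyl, 18:1 cis-Δ9, for all unsaturated chains and cy17:0 cis-9,10 for the cyclopropanes. Departing from native Δ11 is deliberate, since a bend nearer the middle obstructs packing more and can make up for the missing diversity.

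A useful starting recipe is 72% POPE, 23% PG bearing two cy17:0 chains, and 5% cardiolipin bearing one cy17:0, one oleoyl and two palmitoyl chains. It is 39% saturated. For the lake isolate, change the PE to 62% POPE and 10% DOPE, which has no saturated tail. The three shares become about 34%, 41% and 24%.

Finally, validate the model, because the evidence comes from limited simulations and laboratories do not all agree. Run it beside the full composition at several temperatures, including microsecond replicates at the coldest. Plot area, thickness and trans dihedral fraction, and compare both magnitudes and slopes. Loss of linearity on cooling suggests ordering. Experimental thickness is often too uncertain to decide between models.

Structural agreement does not extend to permeability, compressibility or lipid sorting around proteins, for which the full mixture is preferable. Another force field needs fresh validation, and in Martini 3 the substitution makes the area too large.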